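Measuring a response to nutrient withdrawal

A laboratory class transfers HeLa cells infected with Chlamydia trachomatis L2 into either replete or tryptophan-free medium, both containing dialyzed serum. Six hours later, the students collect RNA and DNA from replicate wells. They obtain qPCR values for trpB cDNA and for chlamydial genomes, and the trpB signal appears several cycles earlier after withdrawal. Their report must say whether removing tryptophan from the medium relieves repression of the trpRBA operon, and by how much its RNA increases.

The standard comparison is sufficient here. With primer efficiencies near 100% and clean controls lacking reverse transcriptase, calculate ΔCt = Ct(trpB cDNA) − Ct(genomic DNA) for each culture, keeping input fractions consistent. Subtract the mean replete ΔCt to obtain ΔΔCt, and report 2^(−ΔΔCt) with its variation across biological replicates. Induction can reach about 100-fold within six hours.

More demanding conditions are needed when the question concerns polarity, meaning loss of RNA downstream of tryptophan codons. Medium withdrawal can induce trpRBA, and eventually persistence, without producing polarity in ytgCR. Those signs therefore cannot validate an unchanged 3′:5′ ratio. Such work calls for indolmycin, confirmation with interferon-gamma, and a positive control such as a fall in ytgD:ytgA. The distinction rests on limited work with one gene, and probably reflects a need for severe depletion of charged tRNA.

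The class, however, is asking about derepression itself, which medium withdrawal readily produces. The students need no additional treatment or polarity control. They should calculate the fold increase and conclude that withdrawal relieved repression.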